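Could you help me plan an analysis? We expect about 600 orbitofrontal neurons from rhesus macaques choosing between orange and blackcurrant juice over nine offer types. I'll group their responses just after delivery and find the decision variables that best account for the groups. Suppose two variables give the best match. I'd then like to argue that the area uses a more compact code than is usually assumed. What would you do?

Your argument rests on the count, so I would start with a simulation. In your kind of experiment, the peak of adjusted mutual information (AMI) between clusters and variables already gives around half the number that regression does, and names different variables. That doesn't show which is right, since pooling, stopping rules and possibly windows differ and the true number is unknown.

First, build responses from known sets of, say, two to six variables. Give them your nine offer types and realistic correlations, noise and variation between sessions.

Next, analyse them both ways. For AMI, cluster with spherical k-means and score each subset's nearest-variable assignments, ignoring two-cluster peaks if you mirror responses. For regression, keep adding variables while each explains at least a further 5% of responses.

Should AMI undercount, start from regression's number and use AMI to choose the members. Should it recover the planted counts, take your two-variable peak seriously and compare both methods within one window.

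Present the best subset of each size, and hold the compact-code claim until these checks are done.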